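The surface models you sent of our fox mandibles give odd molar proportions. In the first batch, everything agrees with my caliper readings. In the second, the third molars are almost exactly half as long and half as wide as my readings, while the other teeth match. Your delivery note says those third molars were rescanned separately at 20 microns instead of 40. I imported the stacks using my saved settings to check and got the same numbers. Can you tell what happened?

Almost certainly the rescanned third molars have the wrong voxel size attached, since both dimensions are halved and the other teeth match. However, simply reading a 20 micron stack at 40 would double the teeth, so that alone can't explain it.

The quickest check is to count the pixels along one crown in the delivered stack and divide your caliper length by that count, which gives the true pixel size. A 3.6 mm tooth, for example, spans 180 pixels at 20 microns, 90 at 40 and 45 at 80. The result separates these possibilities, likeliest first:

1. If you get 40 microns, the stack is being read as 20. The rescan may have been binned or downsampled by two while keeping its label, or the original stack may have been sent under the new label. Your import would repeat the error if it reads the file header. Reimport at 40, and we should check which stack you received.

2. If you get 20 microns, the images are fine, but an extra scale factor of 0.5 is being applied, probably a manual correction for a resolution change the software had already handled. Check the header and your preset for that factor or a 10 micron spacing, then reimport at 20 with a scale of 1.

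3. If you get 80 microns, the stack was reduced by four and is being read as 40. Reimport at 80 to confirm, but use a full resolution export for measuring.

Because our models and your import agree, the fault probably lies in the files we supplied. Send us one affected specimen number and a screenshot of your settings so we can compare them with the scan logs and regenerate the models, from the raw projections if necessary.

Meanwhile, keep the first batch and the other teeth. Scaling the affected molars by two will give provisional values, but check crown height as well, because slice spacing is often set separately.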